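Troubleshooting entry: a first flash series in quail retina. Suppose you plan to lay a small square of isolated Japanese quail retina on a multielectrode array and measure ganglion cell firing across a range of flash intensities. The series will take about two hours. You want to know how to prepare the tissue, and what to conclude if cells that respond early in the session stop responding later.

Round off every corner of the piece, and handle it as little as you can. In chick retina, bench experience is that corners tend to start spreading depression, a wave that can suppress light responses across a small piece within a minute or two. Assume quail is similarly fragile, and check the preparation before relying on it.

Cut a piece 2–3 mm across, leaving out any folds. Carry it on a spoon and trim away forceps damage in the chamber, because even minor injury triggers these waves in bird retina. This routine is workable in chick, although rounding alone has not been shown to improve recordings.

If firing fades, look for an advancing milky front. Silence after such a front says nothing about a cell's sensitivity. If waves recur, cut square and rounded pieces from the same eyes and note where each wave begins. Untouched corners implicate shape or cutting, while forceps marks implicate handling.

Begin the intensity series only once a repeated test flash gives stable responses.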